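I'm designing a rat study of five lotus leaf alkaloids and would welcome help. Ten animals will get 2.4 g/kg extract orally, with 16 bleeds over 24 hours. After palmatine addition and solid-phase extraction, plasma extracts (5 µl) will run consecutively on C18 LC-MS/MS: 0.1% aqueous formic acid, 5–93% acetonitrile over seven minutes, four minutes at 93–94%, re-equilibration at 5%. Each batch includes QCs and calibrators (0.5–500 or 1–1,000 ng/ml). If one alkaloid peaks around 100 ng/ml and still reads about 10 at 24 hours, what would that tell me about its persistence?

A reading of 10 ng/ml is ten to twenty times the lowest calibrator, so it should be comfortably measurable. The question is whether any step could supply that much signal artificially.

Lotus alkaloids are fairly lipophilic bases that can cling to needles, valve seals and residual silanols, then appear in the next injection. Producing 10 ng/ml would require about 10% carryover from a peak sample, or 1–2% from a top calibrator. Carryover on a maintained system is usually, as a rough figure, a few tenths of a percent or less. Four minutes in acidified, high-acetonitrile eluent should clear the column, and in time order the 24-hour sample follows another low sample. A blank after the top calibrator would confirm that the injector is clean too.

The cartridge and tubes can retain alkaloid, while extracted plasma lipids can suppress its signal or palmatine's. Plasma calibrators processed alike absorb most of these effects. Creating the tail would require a severalfold bias peculiar to late samples, which is unlikely.

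Repeated bleeding also lowers blood volume and can alter clearance. Sixteen bleeds of roughly 0.15 ml remove about 15% of a 250 g rat's blood, so small samples and fluid replacement matter. At that scale, the curve might shift modestly, but its interpretation should hold.

The result would therefore indicate real persistence, with about a tenth of the peak concentration still circulating after a day. A tenfold fall is 3.3 halvings, giving a rough apparent half-life of seven hours if the peak occurs within the first two hours. The terminal half-life should be fitted from the last several points and may be longer. Oral data alone would not distinguish slow elimination from prolonged absorption of this large dose or release from tissues.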